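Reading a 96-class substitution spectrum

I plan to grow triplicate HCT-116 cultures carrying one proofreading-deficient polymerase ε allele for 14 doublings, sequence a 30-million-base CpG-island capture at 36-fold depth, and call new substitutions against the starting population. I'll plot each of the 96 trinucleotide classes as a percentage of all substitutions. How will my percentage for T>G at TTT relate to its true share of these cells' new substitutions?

The count in each class depends on both the mutation rate at that trinucleotide and the number of such sites sequenced. Converting counts to percentages adjusts for total mutations, but leaves the sequence composition of the target built into the plot.

That matters here because CpG islands are roughly 60–70% GC, against 41% for the genome. On base composition alone, TTT and its complement AAA would be roughly three to six times scarcer in your capture. Meanwhile, GC-rich contexts are overrepresented and contribute more of the denominator. Calling against the starting population removes existing variants but does nothing about this imbalance, and all three replicates share it.

Your percentage for T>G at TTT will therefore understate its genome-wide share, probably severalfold. A major polymerase ε error class could look minor.

Divide each class's count by the number of callable occurrences of its trinucleotide, multiply by that trinucleotide's genomic count, and rescale the 96 values to 100%. This corrects composition, although islands also differ in methylation, replication timing and repair, so whole-genome sequencing gives the better estimate. Reweighting also needs enough real calls. At 36-fold depth, most mutations arising in a bulk culture are too rare to detect, so expand single-cell clones after the 14 doublings and sequence those.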